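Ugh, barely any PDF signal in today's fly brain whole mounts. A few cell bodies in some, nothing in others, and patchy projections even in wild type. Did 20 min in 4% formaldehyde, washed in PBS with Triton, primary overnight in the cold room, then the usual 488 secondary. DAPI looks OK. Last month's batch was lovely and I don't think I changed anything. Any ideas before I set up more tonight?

My first suspect is the PDF primary, since wild type is poor too and your protocol worked last month. Normal DAPI doesn't clear the antibodies or the fixation.

1. The primary may have deteriorated or been overdiluted. Use a fresh aliquot at last month's dilution, and avoid reused solution.
2. Old fixative may be letting the peptide wash out. Make fresh 4% from a new ampoule, keep dissected brains on ice, and fix within about 30 minutes for 20 to 30 minutes at room temperature.
3. Penetration may be poor. Remake PBS with 0.3 to 0.5% Triton, remove the tracheae, keep brains submerged and rocking, and give the primary two nights.
4. The secondary may have gone off. Try another tube at about 1:500 and check the host species, which is mouse for the common C7 antibody.

Before dissecting, image one of last month's slides at the same settings. If it's now dim too, check the 488 channel, allowing for some fading.

Tonight, use fresh fixative and buffer, and split wild-type brains three ways: old antibodies, new primary only, and both new. Whichever change restores the signal identifies the culprit, and if all work, it was probably the solutions. If none do, borrow a proven PDF antibody. Save precious genotypes until the large ventral lateral neurons are bright again.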